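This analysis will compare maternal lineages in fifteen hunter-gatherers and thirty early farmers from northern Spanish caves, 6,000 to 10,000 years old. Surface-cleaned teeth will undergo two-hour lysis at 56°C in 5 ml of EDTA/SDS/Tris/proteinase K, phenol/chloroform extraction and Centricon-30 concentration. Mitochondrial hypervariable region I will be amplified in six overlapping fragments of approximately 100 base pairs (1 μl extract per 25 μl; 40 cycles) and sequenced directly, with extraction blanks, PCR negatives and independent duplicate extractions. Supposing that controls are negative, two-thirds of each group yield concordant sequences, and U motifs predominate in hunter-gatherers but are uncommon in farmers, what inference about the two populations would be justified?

Template supply is the first thing I would size up. Two hours of lysis will only partly demineralise tooth, leaving DNA behind. If the concentrate is roughly 50 to 100 µl, each PCR receives 1 to 2% of it, so a few thousand amplifiable copies per extract would give tens per reaction. Forty cycles is enough for that, and the Centricon membrane retains 100-base-pair molecules well. Poorer teeth will fail or give sporadic damage-induced changes, but the same error is unlikely in independent extracts. Low yield therefore mainly costs you samples, and similar success in both groups argues against a strong recovery bias.

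Modern DNA on a tooth could compete with so few copies, and would escape the blanks. To create your contrast, however, it would have to dominate both extractions of many individuals and supply U preferentially to the hunter-gatherers. U4 and U5 together make up only roughly a tenth to a fifth of modern European lineages, so general contamination would tend to erase their excess. Masking U in most farmers would require widespread, group-specific contamination. That is unlikely if the haplotypes are varied, agree across overlapping fragments and differ from those of the handlers.

You would have about ten hunter-gatherers and twenty farmers. Something like eight of ten against two of twenty is far beyond sampling noise, although each frequency remains imprecise. Maternal relatives buried together would reduce the effective numbers, so check that the contrast spans several caves.

You would be justified in concluding that the sampled groups differed in maternal ancestry, which supports the arrival of new maternal lineages with farming and argues against simple local continuity. One locus sampled across millennia cannot wholly exclude drift, and it cannot establish complete replacement, the amount of admixture or what happened to paternal lineages.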